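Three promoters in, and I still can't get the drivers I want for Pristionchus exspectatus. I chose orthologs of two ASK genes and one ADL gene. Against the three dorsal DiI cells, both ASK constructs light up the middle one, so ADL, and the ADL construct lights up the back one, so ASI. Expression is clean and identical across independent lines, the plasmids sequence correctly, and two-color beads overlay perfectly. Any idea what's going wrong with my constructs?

Probably nothing. I suspect the cell names, since the ASK, ADL, ASI order comes from C. elegans. In the closely related P. pacificus, the trio is most likely ADF, ASK, ADL, because ADF fills and ASI does not. That order fits all three constructs, but confirm it in your species.

1. Trace the axons in your existing lines, using cytoplasmic fluorescence. ADL should enter the nerve ring laterally and branch, whereas ASK takes the ventral amphid commissure.
2. Try DiO, which should fill only the back cell of the trio, ADL.
3. Call the front cell ADF provisionally, and look for two cilia on a bulbous base.
4. If the axons support your original names, use smFISH or HCR against the endogenous transcripts to distinguish diverged expression from missing regulatory sequence.

Hold off on a fourth promoter, as you may already have both drivers.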